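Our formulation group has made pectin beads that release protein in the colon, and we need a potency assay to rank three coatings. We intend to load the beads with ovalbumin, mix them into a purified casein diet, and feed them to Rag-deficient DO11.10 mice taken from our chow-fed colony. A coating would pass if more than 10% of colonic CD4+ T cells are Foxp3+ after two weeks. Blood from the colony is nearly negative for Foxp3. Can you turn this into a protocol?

Measure colonic Foxp3 in mice that receive no ovalbumin before you set any pass mark. Empty beads might pass your current test. Untreated mice of this strain can exceed the roughly 10–30% Tregs found in wild-type lamina propria, while having essentially no thymic and very few splenic Tregs. Blood cannot stand in for colon. The suspected trigger is an unidentified food or microbial antigen, and experience differs among labs, so run this pilot in your own facility.

Then build the assay as follows.

1. Compare untreated mice on chow and on your casein diet, in each tissue you will score. Purified diet lowers the background but leaves some, so switching food when dosing starts could shift the baseline during the assay. Ideally, establish the diet before weaning.
2. Give each coating a loaded-bead group and an empty-bead group on that same diet, using several cages per group. Include a group without beads.
3. Calculate each coating's effect as the loaded-bead mean minus the empty-bead mean, with a confidence interval. Do this for both Foxp3+ percentage and Tregs per colon, since percentages can mislead when T cells are scarce.
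4. Authenticate Tregs in the controls by showing that they bear the transgenic receptor, are missing from the thymus and decline on purified food.
5. Do not gate out supposedly thymic cells as a shortcut. The background can match wild-type Tregs in Helios, Neuropilin-1 and Treg-specific demethylation without coming from the thymus. CD101 is enriched on it but is not exclusive to it.
6. To claim that the beads create new Tregs, test them in congenic recipients of sorted naive Foxp3-negative cells. Confirmed depletion through a Foxp3-driven diphtheria toxin receptor before dosing also separates conversion from expansion.
7. Test the leading coating against its empty control with an ovalbumin skin challenge. Having gut Tregs does not by itself show that an animal is tolerant.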